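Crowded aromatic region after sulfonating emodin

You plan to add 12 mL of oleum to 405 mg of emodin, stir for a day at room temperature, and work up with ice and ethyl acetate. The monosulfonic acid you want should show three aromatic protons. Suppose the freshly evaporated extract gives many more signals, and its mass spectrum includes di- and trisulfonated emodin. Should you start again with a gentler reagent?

Explanation: The spectrum has caught a passing mixture. In the crude isolated from emodin and oleum, the second and third sulfonic acid groups are lost over about three hours in acetonitrile/hexane at room temperature. One monosulfonic acid is left, and about three quarters of the theoretical amount can be isolated. Starting again would discard a usable batch.

Remedy: Stir the residue in that solvent pair at room temperature, taking proton NMR spectra after the first and third hours. The crude also changes on standing, and whether full conversion requires these solvents is unsettled, so use the pair that is known to work.

If progress is unclear: Compare equal weighed portions of unstirred and stirred crude against an internal standard, evaporating the whole stirred portion without heat. Allow more time for partial conversion, and cut the time if unsulfonated emodin emerges. Look for solids or decomposition if signals disappear with no rise in product. Turn to separation or different sulfonation conditions if the composition stays fixed.

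Next step: When one set of three aromatic protons remains, purify on silica with 10:1 ethyl acetate/ethanol.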